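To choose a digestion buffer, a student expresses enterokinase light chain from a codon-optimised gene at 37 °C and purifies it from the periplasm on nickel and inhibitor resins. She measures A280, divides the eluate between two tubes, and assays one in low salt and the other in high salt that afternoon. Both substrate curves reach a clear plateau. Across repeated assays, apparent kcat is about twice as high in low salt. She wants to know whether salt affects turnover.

**When can the way an enzyme was produced mislead a kinetic comparison?**

The risk arises when samples of a hard-to-fold enzyme come from different gene versions or expression temperatures. Those differences alone can alter apparent kcat severalfold, even after inhibitor purification, probably because impaired molecules are counted as enzyme. Mutants must therefore share their parent's coding background and temperature.

**Could that explain this student's result?**

It could not, because both tubes hold the same eluate. The gene, culture and purification are shared, and the two samples enter the assay with the same proportion of working molecules. Any error in the enzyme concentration affects both values equally and cancels in their ratio. She needs no new constructs or titration to answer her question.

**How should she analyse the data?**

She should fit v = Vmax[S]/(Km + [S]) in each buffer, divide Vmax by the enzyme concentration, and report the ratio with its assay uncertainty. The straightforward reading is correct: this preparation turns over the substrate about twice as fast in low salt.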